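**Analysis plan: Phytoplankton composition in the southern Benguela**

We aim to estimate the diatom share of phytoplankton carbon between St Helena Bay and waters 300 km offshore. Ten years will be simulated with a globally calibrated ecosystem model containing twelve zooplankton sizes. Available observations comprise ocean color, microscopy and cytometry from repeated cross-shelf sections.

Because an identical low-prey refuge for all grazers can suppress coastal diatoms while chlorophyll remains plausible, we will first scale feeding thresholds as T = 0.012·V^0.27 mmol C/m³, where V is grazer volume in µm³. Each grazer's feeding response will use only max(F − T, 0), with F its summed, preference-weighted prey biomass. This should keep picoplankton cropped while larger cells build up. As the relationship is experimentally unconfirmed, we will evaluate it and a uniform-threshold control against group biomass along the sections.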